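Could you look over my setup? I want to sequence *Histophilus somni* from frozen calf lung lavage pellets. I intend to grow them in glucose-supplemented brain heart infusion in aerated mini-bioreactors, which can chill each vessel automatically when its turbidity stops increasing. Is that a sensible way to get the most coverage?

That trigger could fire early. In at least some positive, dry-frozen calf nasopharyngeal swabs, *H. somni* DNA peaks in this broth around 14 h, four hours after total 16S plateaus. Turbidity also follows the whole community, so test your lavage directly.

Run three known positives and a negative with chilling disabled. Pellet 1 mL at 0, 8, 10, 12, 14 and 16 h, and plot *H. somni* qPCR copies per mL for each vessel. If no positive rises, try supplemented broth in 5% CO₂. Otherwise, program chilling for the measured peak.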